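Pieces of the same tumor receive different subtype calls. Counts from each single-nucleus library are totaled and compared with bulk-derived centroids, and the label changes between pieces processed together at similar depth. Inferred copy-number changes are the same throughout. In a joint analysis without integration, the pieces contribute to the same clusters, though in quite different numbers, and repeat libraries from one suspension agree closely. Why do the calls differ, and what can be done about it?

The pieces most likely contain different proportions of the same cell populations. Totaled counts average over whatever was in the piece, so a different mixture can favor a different centroid. Shared clusters and copy-number profiles argue against distinct clones, and the agreeing repeats rule out library noise.

The likeliest difference is in stromal, immune or normal tissue content, which often drives mesenchymal or immune labels. Next is the balance of malignant states. Either can reflect real geography or uneven nuclei release, which repeats from one suspension don't test, so compare with adjacent histology if available.

To tell them apart, annotate the clusters and resample every piece to identical proportions. The calls should converge. Then classify malignant nuclei alone at their original proportions. Agreement implicates the nonmalignant content, while continued disagreement points to malignant states. If matching proportions doesn't help, compare expression within clusters for regional effects such as hypoxia.

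For nonmalignant admixture, use malignant-only totals for the main call, even against bulk centroids, since totaling all nuclei doesn't reliably recreate bulk tissue. Report the microenvironment separately. This may not hold in every tumor type, so check the calls against matched bulk or subtype markers. If the centroids differ mainly in stromal or immune genes, prefer tumor-intrinsic signatures. For varying malignant states, report their proportions and call the tumor mixed.

If one label is required, combine the pieces' malignant profiles with equal weight and require a minimum margin between the top two scores, since near ties flip easily. For future tumors, pool several regions before isolating nuclei.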